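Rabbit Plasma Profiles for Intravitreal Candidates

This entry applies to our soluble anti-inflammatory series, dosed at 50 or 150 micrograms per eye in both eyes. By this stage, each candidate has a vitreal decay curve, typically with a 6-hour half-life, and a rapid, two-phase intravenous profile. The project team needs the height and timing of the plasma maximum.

1. Fix the vitreal rate k1, and take systemic rates from a proportionally weighted intravenous fit. Left free, these could disguise a delay.

2. Simulate direct vitreous-to-plasma transfer, starting with both eyes' doses summed. This covers compounds that peak early.

3. Simulate again with a transit compartment: dB/dt = k1·A − k2·B, where A is vitreal drug and k2·B enters plasma. Try k2 at one-third, one and three times k1. Drug can linger after leaving the vitreous, so step 2 alone may give a peak twice too high and many hours too soon.

4. Collect plasma at 0.5, 1, 2, 4, 6, 9, 12, 15, 18, 24 and 36 hours. Support for transit is limited and inconsistent, so each candidate needs checking in both windows.

5. Fit k2 to these samples, because neither earlier dataset contains it. Use one value for both doses once exposure proves proportional to dose.

6. Choose between the models by their rise, peak and tail. Total area cannot decide, since both give dose divided by clearance.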